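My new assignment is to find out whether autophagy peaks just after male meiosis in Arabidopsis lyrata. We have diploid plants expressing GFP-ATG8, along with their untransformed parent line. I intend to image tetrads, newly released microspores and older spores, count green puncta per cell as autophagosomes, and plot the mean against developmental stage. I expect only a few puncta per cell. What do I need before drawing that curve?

In A. thaliana, meiocytes, tetrads and young microspores typically show one green dot of their own, gone by the mid-uninucleate stage. That is why centromere counting, though it runs low, is workable in late uninucleate spores. If lyrata behaves similarly, I could plot an early autophagy peak that isn't there.

Labs report differing results, so I'll check by imaging untransformed and reporter plants at every stage with identical settings. I'll count directly wherever the parent is dotless, and elsewhere claim only puncta clearly in excess of its background.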